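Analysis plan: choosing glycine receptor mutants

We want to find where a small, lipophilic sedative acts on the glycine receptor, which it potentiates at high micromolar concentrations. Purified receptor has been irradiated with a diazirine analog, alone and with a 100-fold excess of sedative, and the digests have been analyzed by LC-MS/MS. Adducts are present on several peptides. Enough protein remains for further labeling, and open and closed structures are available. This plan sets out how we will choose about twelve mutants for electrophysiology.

No site will be discarded solely because the sedative fails to block its labeling. Protection will raise a site's priority, while its absence will be reported as unresolved. A real site can stay labeled in a 100-fold excess if the analog binds much more tightly or both molecules fit in the pocket, so a strict filter could remove the site we are looking for.

1. We will list all confident adducts and mark stretches without peptide coverage as untested.
2. For each peptide, efficiency will be the labeled peak area divided by the sum of labeled and unlabeled areas.
3. We will titrate the analog across its active range, provisionally at 3, 10, 30 and 100 μM. Early labeling that plateaus will count in a site's favor, while linear growth will suggest weak or nonspecific binding. We will compare shapes, since curve height depends on local chemistry.
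4. Competition will be replicated at low analog concentration. Unprotected sites will be retested at the lowest measurable concentration.
5. Tier one will hold protected sites that label at low concentration. Tier two will hold unprotected sites that label reproducibly at low concentration, and these will advance if structural, simulation or functional evidence supports a pocket. Nonsaturating sites and those seen only at high concentration will come last. Any site will be demoted if potentiation survives deletion of its domain.
6. We will dock both compounds in the conformation the sedative stabilizes, allowing one or two helical turns, about 5–11 Å, between the adduct and the sedative's pocket.
7. We will mutate the pocket lining and record both baseline glycine responses and potentiation. Residual potentiation will send us back to tier two.

The evidence that protection filters miss sites comes from one protein, and some unprotected adducts will be probe-specific or nonspecific. We will check our ranking by confirming that it retains any independently known site.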